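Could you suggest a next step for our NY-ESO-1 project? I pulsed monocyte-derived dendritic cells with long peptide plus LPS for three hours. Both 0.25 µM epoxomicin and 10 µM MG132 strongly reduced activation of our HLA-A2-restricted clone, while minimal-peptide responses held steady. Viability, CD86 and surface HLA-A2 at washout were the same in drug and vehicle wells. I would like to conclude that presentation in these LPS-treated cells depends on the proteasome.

The usual approach reads a lost antigen response with an intact peptide control as blocked processing, which can mislead when a drug lowers surface MHC-I, as chloroquine can. Your HLA-A2 was unchanged at washout, so that problem is absent and the usual reading holds. Two proteasome inhibitors agree and the cells are healthy. Go ahead and report that the data support proteasome-dependent presentation in the presence of LPS. Next, block TAP during the same pulse. A reduced response would confirm that the epitope passes through the cytosol.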